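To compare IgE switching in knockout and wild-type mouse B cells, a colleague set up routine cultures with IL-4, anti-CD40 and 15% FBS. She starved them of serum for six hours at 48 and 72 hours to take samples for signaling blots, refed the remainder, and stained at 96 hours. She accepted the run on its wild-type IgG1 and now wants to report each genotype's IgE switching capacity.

Repeat the cultures with roughly 100 ng/mL corticosterone or dexamethasone during both starvations, treating the genotypes identically. FBS contributes glucocorticoids that sustain IgE switching, and withdrawing them twice reduces IgE with little effect on IgG1. Her acceptance check would miss this, and the genotypes need not be equally affected. The steroid restores that support without serum protein. She should tune its dose until wild-type IgE matches equally washed, unstarved cells, and include unstarved knockout cells too. Because the steroid may alter signaling, the blot samples should come from separate wells.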